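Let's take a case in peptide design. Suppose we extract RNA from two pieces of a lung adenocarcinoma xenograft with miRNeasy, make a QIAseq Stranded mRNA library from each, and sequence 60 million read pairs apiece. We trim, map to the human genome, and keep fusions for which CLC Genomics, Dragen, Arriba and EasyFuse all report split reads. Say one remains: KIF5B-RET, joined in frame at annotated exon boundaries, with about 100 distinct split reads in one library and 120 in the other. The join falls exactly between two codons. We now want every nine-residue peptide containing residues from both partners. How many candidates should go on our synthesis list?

A split read reports a library molecule whose sequence aligns partly to KIF5B and partly to RET. Besides a real transcript, template switching, chimeric ligation or misalignment could give that signal. Agreement among four callers offers limited protection, since all examine the same reads.

If no fusion existed, however, library chimeras should appear as a few reads at scattered positions, with little agreement between preparations. Here, roughly 100 and 120 distinct reads from separate tumour pieces converge on one in-frame junction at annotated exon boundaries. Misalignment can recur, and the xenograft contains mouse RNA, but neither mouse transcripts nor sequence similarity would plausibly join these two unrelated genes so cleanly. KIF5B-RET is also an established lung adenocarcinoma driver. An artefact is therefore very unlikely.

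Because the join falls between codons, there is no hybrid residue, and each amino acid belongs to one partner. A spanning nine-residue peptide can contain one to eight KIF5B residues, with RET supplying the remainder.

The synthesis list should contain eight peptides. Take the last eight KIF5B residues followed by the first eight retained RET residues, and slide a nine-residue window along that 16-residue sequence, from eight-plus-one to one-plus-eight.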